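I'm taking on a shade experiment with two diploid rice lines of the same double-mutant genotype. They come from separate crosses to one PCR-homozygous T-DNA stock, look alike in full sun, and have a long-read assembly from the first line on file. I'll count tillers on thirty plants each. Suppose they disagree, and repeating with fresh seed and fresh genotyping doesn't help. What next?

I'd be calling two pedigrees identical on the strength of a few bands. Each founding plant transmits a whole stretch of chromosome, including whatever my assay overlooks, so repeats from the same pedigrees would preserve any hidden difference.

Here that stretch surrounds the T-DNA. Averaging the lines, or trusting the stronger phenotype, could assign a neighbouring variant's effect to the knockouts.

In Arabidopsis, lines sharing an insertion can differ by a large adjacent duplication that PCR and routine growth both miss, probably because the stock was mixed. For rice this is only a suspicion, but the first line's assembly can't answer it for the second.

I'd take long reads from both experimental batches, assemble them separately, and plot depth over several hundred kilobases on each flank. A duplication should raise it to 1.5 or 2 times the genome median. If the structures differ, I'd cross the lines and test whether tiller number in shade follows the variant in the F2.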